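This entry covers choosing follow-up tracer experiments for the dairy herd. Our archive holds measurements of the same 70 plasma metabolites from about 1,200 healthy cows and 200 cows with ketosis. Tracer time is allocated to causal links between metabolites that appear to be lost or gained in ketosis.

Most people would first trim the healthy group to 200, but that suits only gained links.

1. Bootstrap both groups at full size and refit networks, obtaining edge frequencies fH and fK, because single fits are unstable.
2. Rank lost links by fH − fK. Weak shared links can intrude, but trimming usually removes more signal than bias.
3. Repeatedly fit 200 healthy cows drawn without replacement, obtaining fH,sub. Rank gained links by fK − fH,sub. This tends to subtract less while preserving ketosis evidence, generally maintaining or improving AUROC.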